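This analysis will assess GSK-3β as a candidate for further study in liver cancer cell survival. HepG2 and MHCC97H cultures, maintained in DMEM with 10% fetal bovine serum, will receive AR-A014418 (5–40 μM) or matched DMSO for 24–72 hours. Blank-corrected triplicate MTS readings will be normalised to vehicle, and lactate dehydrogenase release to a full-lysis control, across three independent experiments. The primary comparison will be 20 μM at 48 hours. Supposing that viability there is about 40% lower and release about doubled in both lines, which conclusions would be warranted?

Think of what a cell experiences at 20 μM. The compound enters early and competes with ATP at GSK-3, and over two days the cell may slow its metabolism, stop dividing or die. Any of these lowers MTS signal, so 40% less signal need not mean 40% killed. However, a merely arrested cell keeps its lactate dehydrogenase, so doubled release points to real membrane damage. Serum contributes some enzyme, but a shared background would tend to shrink that ratio.

The same cell is also exposing GSK-3α and other proteins to the drug. Off-target effects could contribute at this concentration, which would matter if you claimed that GSK-3β is required for survival. To undermine merely shortlisting it, they would have to explain essentially the whole response, and nothing here suggests that for a reasonably selective inhibitor.

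You could conclude that AR-A014418 reduces viable cell signal and causes some cytotoxicity in both lines, and that GSK-3β merits further study, as you intended. The mode of death, tumour selectivity and dependence on GSK-3β would remain open, with knockdown or a structurally unrelated inhibitor the natural next step.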